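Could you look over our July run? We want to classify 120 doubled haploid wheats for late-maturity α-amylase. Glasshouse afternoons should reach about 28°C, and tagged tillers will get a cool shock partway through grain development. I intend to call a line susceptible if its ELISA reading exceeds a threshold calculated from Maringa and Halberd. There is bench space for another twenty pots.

Use that space to test your threshold. In glasshouse screening at one site, summer shocks can make Maringa and Halberd express the enzyme, although both carry resistant 7B alleles. Tall wheats like these earned their ratings without a shock. If yours respond, the threshold goes up and susceptible lines could slip under it. Findings vary among laboratories, so see what happens in yours.

Grow about four pots each of Maringa, Halberd, Hartog, Janz and a susceptible semi-dwarf. Cool half the tillers with your population, leave the others untreated, and assay both sets.

Should the untreated standards read high, look first for sprouting, other stress or assay background. Should the cooled standards and susceptible line all read low, repeat the run. Low standards beside a high susceptible line mean your threshold stands.

If cooling clearly lifts the standards, remove them from the calculation. Experience suggests cooled Hartog and Janz as the first replacement to try. Use them when they remain near their untreated values and the cooled susceptible line is high.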